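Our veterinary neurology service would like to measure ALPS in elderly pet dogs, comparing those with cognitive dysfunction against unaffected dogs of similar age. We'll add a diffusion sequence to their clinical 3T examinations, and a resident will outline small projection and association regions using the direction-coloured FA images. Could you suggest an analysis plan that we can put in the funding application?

Budget for outlining each scan twice. Colour-guided regions can give higher ALPS than regions avoiding very unequal radial diffusion, with no warning from FA. That is known in older people, and needs checking in dogs.

Have the resident, unaware of diagnosis, use both the original image and one that hides voxels where the second eigenvalue divided by the third exceeds 1.8. If the original outlines include scarcely any hidden voxels in either group, use them. If they include more, give both results. Specify the masked result as a sensitivity analysis, promoted to primary only if multi-fibre modelling shows left–right fibres clustering in the hidden voxels.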